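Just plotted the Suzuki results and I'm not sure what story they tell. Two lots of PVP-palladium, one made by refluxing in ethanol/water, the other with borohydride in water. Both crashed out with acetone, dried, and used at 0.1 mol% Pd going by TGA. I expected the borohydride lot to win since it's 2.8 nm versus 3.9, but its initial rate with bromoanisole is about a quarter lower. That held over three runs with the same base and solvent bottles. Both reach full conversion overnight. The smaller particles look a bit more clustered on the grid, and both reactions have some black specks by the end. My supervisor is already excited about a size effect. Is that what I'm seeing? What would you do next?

I wouldn't call it a size effect yet. My best bet is that the borohydride reactions got less palladium. Sodium borate and other sodium salts precipitate with acetone and stay in the TGA residue, where they count as metal. The ethanol route introduces no borate, and three repeats would faithfully reproduce the same dosing error.

First, measure Pd in both powders by ICP-OES or AAS. Digest duplicate portions of about 5 mg in aqua regia, and ask for sodium and boron too, avoiding borosilicate vessels. If the ratio of true Pd to TGA residue is about a quarter lower in the borohydride lot, that could account for the rate deficit. Then rerun both at a true 0.1 mol%, since Suzuki rates aren't always proportional to loading. Without access to an assay, dialyze both lots against water, dry them, and repeat the TGA and kinetics.

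If a gap survives, clustering and PVP coverage come next. The smaller particles should have about 1.4 times the surface per gram, so even equal rates would leave something to explain. Clusters often form as a grid dries, so check by DLS in the reaction solvent. Match the PVP to Pd ratio by topping up the leaner lot, because the polymer affects both access and stability.

The black specks are probably palladium black, so neither catalyst stays as you made it. Note whether they appear earlier with the borohydride lot, which would suggest faster deactivation. These couplings also often run on leached palladium, so rate needn't track starting diameter, and overnight conversion won't distinguish the lots.

I'd tell your supervisor that the difference is reproducible, but size and synthesis route changed together. A convincing test would use three or more sizes from one route, for example by seeded growth, all purified alike and dosed by assayed Pd.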